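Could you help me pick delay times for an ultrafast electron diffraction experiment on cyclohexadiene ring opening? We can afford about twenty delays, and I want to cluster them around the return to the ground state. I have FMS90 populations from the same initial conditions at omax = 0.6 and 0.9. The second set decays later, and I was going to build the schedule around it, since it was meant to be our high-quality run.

Build the schedule around the 0.6 run, after checking it against 0.4 and 0.5 with those initial conditions. Besides capping a back-propagated child's overlap with existing functions, omax sets the minimum overlap with its parent at spawning. At 0.9, that minimum can block useful children, so your later decay is probably artificial and could make you sample too late. The 0.4 to 0.6 range is a rule of thumb, so inspect rejected spawns if those curves disagree. If they agree, concentrate your delays across their falling portion, reserving a few for baseline and late times.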